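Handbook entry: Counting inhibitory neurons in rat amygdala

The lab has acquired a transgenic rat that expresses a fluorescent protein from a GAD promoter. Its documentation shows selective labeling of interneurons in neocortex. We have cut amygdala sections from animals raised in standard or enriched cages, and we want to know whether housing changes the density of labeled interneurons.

The natural first move is to count every fluorescent soma, but cortical specificity may not hold elsewhere. In one GAD65-EGFP mouse line, limited evidence suggests that about a third of labeled basolateral amygdala cells are principal neurons. That figure does not transfer to our rat, which needs its own validation.

1. Stain amygdala sections from several rats per condition for CaMKII together with interneuron markers. Without an excitatory marker, principal neurons hide among the unclassified cells.

2. Confirm with Slc17a7 and Gad1 probes if possible, because one antibody can mislead.

3. Divide the number of fluorescent cells bearing the excitatory marker by the number of fluorescent cells examined. This fraction, p, sets the workload, since finding N interneurons takes at least N/(1 − p) labeled cells.

4. Calculate density from cells with independent evidence of inhibitory identity. List principal and unresolved cells separately, so that changes in their labeling are not mistaken for changes in interneurons.

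5. Rerun the housing comparison with unresolved cells added, because some may be interneurons that stained poorly.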